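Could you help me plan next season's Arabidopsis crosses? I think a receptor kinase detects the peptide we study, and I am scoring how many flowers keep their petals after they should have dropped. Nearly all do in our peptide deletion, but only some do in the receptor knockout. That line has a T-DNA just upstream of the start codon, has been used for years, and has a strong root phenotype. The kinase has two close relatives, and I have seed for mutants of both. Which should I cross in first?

Hold both crosses until you know what plants with none of this kinase look like. Your insertion leaves the coding sequence whole, so the flowers may make enough receptor to shed most petals. The root defect does not settle this, because roots may need more protein or express the allele differently. A stronger phenotype in a double would also be ambiguous, since genes in the same pathway can enhance a partial allele just as parallel ones can.

1. Sequence the insertion junctions and place them on all annotated transcripts. Work out which proteins could still be made.

2. Collect flower bases around the time of shedding and blot them beside wild type. Add a confirmed null if anyone has one, as your antibody might recognize the relatives. Find out where it binds, since one against the C terminus will miss N-terminal pieces. Do not substitute RT-PCR, because transcript abundance can misrepresent protein.

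3. Unless you can establish that the protein is absent, get a true null. This is the best use of your season. Use two guides to remove the coding region, or disrupt an essential exon present in every isoform. Blot the resulting homozygotes too, because an edit can remove the long form and spare a short one.

4. Grow the new null, the insertion line, the peptide deletion and wild type together. At matched positions on the stem, record the proportion of flowers affected and the number of petals retained. Confirm with an independent readout such as petal breakstrength, and rescue with a genomic copy to exclude background mutations.

5. Choose the crosses from that result. If the null resembles the peptide deletion, you need neither relative to explain your original observation. That supports a common pathway, though it does not demonstrate binding or rule out a co-receptor. If the null is still milder, cross both relatives to it, starting with whichever is expressed at the flower base.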